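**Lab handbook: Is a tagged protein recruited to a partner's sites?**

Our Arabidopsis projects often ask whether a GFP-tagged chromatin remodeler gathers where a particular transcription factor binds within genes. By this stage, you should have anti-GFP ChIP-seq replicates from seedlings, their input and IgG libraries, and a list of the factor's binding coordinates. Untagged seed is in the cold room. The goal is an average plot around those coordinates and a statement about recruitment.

Judge recruitment by ChIP reads per input read. Sites with distinctive chromatin can yield two to three times as much DNA before any antibody is added. Mappability correction does not remove this excess, and flat IgG or unbound-site profiles do not exclude it. Its size in our seedlings must be measured for each dataset.

1. **Use input from the same material and protocol, at similar depth.** Every later step depends on input sharing the ChIP's bias.
2. **Process both libraries identically.** Deduplicate each replicate before pooling, and count each read once at its midpoint, so that counts are comparable.
3. **Give each site an unbound partner.** Choose it in the same transcript, equally far from the corresponding landmark, to control for expression and position.
4. **Plot four profiles.** Sum reads per bin for test ChIP (Ct), test input (It), control ChIP (Cc) and control input (Ic), widening bins if input is sparse. A bump in It exposes the bias.
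5. **Plot Ct/It and Cc/Ic, and compute R = (Ct/It)/(Cc/Ic).** Library sizes cancel. A value near one means no detectable enrichment beyond input, although a few loci could still be bound.
6. **Run Fisher's exact test on [[Ct, It], [Cc, Ic]] in each bin.** To detect a local peak, likewise compare the center with two flanks of the same combined width.
7. **Shuffle test and control labels to calibrate significance.** Keep each site's ChIP and input together, and repeat until the fraction of bins with P < 0.01 stabilizes. Tighten the threshold if it clearly exceeds 1%.
8. **Check a known target.** Normalization should preserve real binding.
9. **Challenge any R above one.** Depleted input inflates the ratio, so look for a dip. Active promoters and highly transcribed genes can also exceed input without the target protein. Require that enrichment disappear in untagged seedlings with the same antibody, or confirm it with an independent assay. Mock ChIP can miss these artifacts.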